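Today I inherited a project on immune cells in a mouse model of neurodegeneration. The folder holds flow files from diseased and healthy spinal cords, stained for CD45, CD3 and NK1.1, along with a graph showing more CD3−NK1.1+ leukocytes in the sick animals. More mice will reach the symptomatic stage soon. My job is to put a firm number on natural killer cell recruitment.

NK1.1 in diseased cord is not confined to lymphocytes. In symptomatic SOD1-G93A mice, microglia and CD45-high F4/80+ myeloid cells can be positive too. My instinct would be to blame sticky antibody, but microglia upregulate Klrb1c, the gene for NK1.1, so the signal is probably real. Clean isotypes cannot settle identity, and even relabelling this graph “innate lymphoid cells” would claim too much.

I'll need a fuller panel for the next mice: viability, CD45, CD3, NK1.1, CX3CR1, CD11b, F4/80, NKp46, CD49b and CD49a.

The order of gating matters most. I'll begin by splitting live cells into CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− possible lymphocytes. Then I'll inspect F4/80 in both CD45-high groups to catch other myeloid cells. I mustn't reject everything with CD11b, or I'll lose mature NK cells.

Only then will I read NK1.1, using a separate background for each group. To qualify as NK, a cell must be nonmyeloid and CD3−NK1.1+NKp46+CD49b+. CD49a will help me pick out type 1 innate lymphoid cells, and CD3+NK1.1+ presumptive NKT cells get their own column.

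For each group, total cells times positive fraction gives the NK1.1+ count. Its diseased-minus-healthy difference, divided by the overall difference, gives its share of the rise. Keeping both totals and fractions will show whether a population grew or switched the marker on.

The evidence is slim, and other groups describe real infiltration, so I need to check our model. I'll backgate the inherited gate onto CD45 versus CX3CR1, measure Klrb1c in sorted myeloid cells, and stain sections for NKp46 with spleen as a positive control. A negative result could still miss meningeal cells or NK cells that have lowered NKp46.

Meanwhile, the legend will say “CD45+CD3−NK1.1+ cells” and explain that their lineage is unresolved. Any anti-NK1.1 depletion will need the same caution.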